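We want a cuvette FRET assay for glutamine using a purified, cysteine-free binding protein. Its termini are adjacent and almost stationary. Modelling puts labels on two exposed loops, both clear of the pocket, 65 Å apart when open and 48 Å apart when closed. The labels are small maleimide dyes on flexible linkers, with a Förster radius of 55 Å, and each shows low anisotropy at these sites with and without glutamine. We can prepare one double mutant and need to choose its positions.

An excited donor either decays by itself or passes its energy to the acceptor. Transfer runs at (R0/r)^6 times the ordinary decay rate, where r is the separation and R0 is the Förster radius. The fraction transferred is therefore E = 1/[1 + (r/R0)^6], with R0^6 proportional to the orientation factor κ².

Choosing sites by displacement can mislead when the labels are whole fluorescent proteins. Their bulk may disrupt folding or closure, and tight tethering may let rotation drive the signal, which makes adjacent termini worth screening. Here the labels are small, flexibly attached dyes, and their low anisotropy shows that they rotate freely in both states. Thus κ² averages to about 2/3, R0 stays roughly constant, and distance governs the response. The moving loops are the right choice.

For the open protein, E = 1/[1 + (65/55)^6], or about 0.27. For the closed protein, E = 1/[1 + (48/55)^6], or about 0.69. Dyes at the termini would give almost no change.

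1. Introduce one cysteine into each loop and purify the protein.
2. Reduce the cysteines, remove the reductant, and label with both dyes near pH 7.
3. Remove free dye and measure labelling by absorbance. Random labelling gives at best about half the molecules one dye of each kind, so expect a smaller bulk response than calculated.
4. Excite the donor and record spectra across a glutamine titration, correcting for donor bleed-through and direct acceptor excitation. The donor peak should fall as the acceptor peak rises.
5. Remove the glutamine to check reversibility, and confirm transfer with E = 1 − τ(sensor)/τ(donor alone), using the lifetime of the donor–acceptor population.
6. Calibrate the ratio in the assay buffer, and repeat with related amino acids and mixtures to check selectivity.

That calibration converts each sample's emission ratio into a glutamine concentration.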